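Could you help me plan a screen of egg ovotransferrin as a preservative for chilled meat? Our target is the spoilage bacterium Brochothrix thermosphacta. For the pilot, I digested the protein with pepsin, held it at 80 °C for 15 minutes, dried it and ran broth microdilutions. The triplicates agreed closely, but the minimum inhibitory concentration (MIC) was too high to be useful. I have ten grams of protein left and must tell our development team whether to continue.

Rejecting ovotransferrin now could blame the protein for damage done at 80 °C. With lactoferrin, stopping pepsin by heat can leave a digest around twenty times weaker than stopping it by pH. Even a heat-stable peptide such as lactoferricin is no guarantee, because a mixture's activity may rest on other components. Your triplicates were all heated, so their agreement cannot expose a loss. The evidence is narrow and may not extend to egg protein, so test it directly.

1. Prepare three independent digests of 5% (w/v) ovotransferrin, with pepsin at 3% of the protein mass. Incubate at pH 3.0 and 37 °C for four hours.
2. Divide each in two. Gradually stir 1 M NaOH into one half until the pH holds at 8.0, which inactivates pepsin. Never heat this half.
3. Hold the other half at 80 °C for 15 minutes, cool it, and match its final pH and salt to the first.
4. Check digestion by SDS-PAGE, since surviving protein may itself inhibit growth.
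5. Freeze-dry both halves whole, because size fractionation can also lose activity.
6. Run twofold dilutions against B. thermosphacta alongside undigested ovotransferrin and a salt-matched enzyme blank. Express concentrations as starting protein and keep one endpoint, such as at least 50% growth inhibition.
7. For each digest, divide the heated MIC by the unheated MIC. Ratios of four or more across the digests suggest real loss, whereas a ratio of two is within assay noise.

Base your recommendation on the measured potency of the unheated halves, and do not rescale the pilot value. If they also fail, rejecting the digest is reasonable. If they pass, see whether they offer anything over the intact protein, then confirm activity in the meat, including any cooking after addition.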